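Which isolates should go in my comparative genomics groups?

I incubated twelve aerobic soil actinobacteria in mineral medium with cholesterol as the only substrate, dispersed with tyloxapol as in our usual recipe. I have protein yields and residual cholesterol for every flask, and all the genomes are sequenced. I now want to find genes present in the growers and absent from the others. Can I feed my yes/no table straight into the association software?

Best answer: Retest the negatives first, because some may be degraders that tyloxapol does not suit. One strain can need tyloxapol, another methyl-β-cyclodextrin and another neither, so your table could hide the very genes you want.

Give each negative isolate cholesterol with no carrier and, separately, with methyl-β-cyclodextrin at a tolerated level, starting around 0.5–1.5%. Match each condition with inoculated steroid-free and uninoculated steroid controls. Move an isolate into the grower group if any condition reproducibly gives both extra protein and cholesterol loss. Label the rest "not detected under these conditions", then compare genomes.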